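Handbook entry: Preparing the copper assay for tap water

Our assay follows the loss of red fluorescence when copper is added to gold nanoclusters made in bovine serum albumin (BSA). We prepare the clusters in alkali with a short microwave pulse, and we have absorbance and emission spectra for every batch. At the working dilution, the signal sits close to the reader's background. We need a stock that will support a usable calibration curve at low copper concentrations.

A weak signal makes slight quenching hard to measure, so improve the clusters' quantum yield before calibrating.

1. Select BSA of at least 98% purity. This matters most, since a 96% grade can cost nearly a third of the yield, possibly because other proteins compete for gold.

2. Check whether it is defatted. For use as supplied, choose albumin that is not, because bound fatty acids modestly brighten the clusters. Defatted protein unfolds more readily, but hot alkali unfolds both about equally. For the strongest signal, use defatted BSA and include step 4.

3. Mix 1 mL of 40 mg/mL BSA with 1 mL of 10 mM chloroauric acid for 90 seconds. Add 0.2 mL of 1 M NaOH, which lets the protein reduce the gold, and stir for 90 seconds. Microwave at 150 W for 10 seconds and rest for 20 minutes.

4. Immediately give defatted preparations six molar equivalents of palmitic acid, which raises their yield by about a quarter. The mass is 6 × BSA mass × 256/66,400, or 62 µL of a 15 mg/mL ethanol stock per batch. Benefits from larger doses or with ordinary BSA are not established.

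5. For each new lot, split one fresh, unsupplemented batch and try 0, 1, 2 and 6 equivalents, because the evidence covers only one supplier and recipe. Equalize ethanol to exclude a solvent effect.

6. Excite dilute samples at 280 nm and integrate the band near 650 nm, leaving out protein fluorescence. Calculate QY = QYr × (I/Ir) × (Ar/A) × (n/nr)², where I is integrated emission, A is absorbance, n is refractive index and r marks tryptophan (QY 0.12).

7. Run copper standards and water samples together from one stock, confirming that it still responds to copper. Undialyzed stock at 4 °C peaks around day four and fades by half in a month or less, so old calibrations will mislead.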